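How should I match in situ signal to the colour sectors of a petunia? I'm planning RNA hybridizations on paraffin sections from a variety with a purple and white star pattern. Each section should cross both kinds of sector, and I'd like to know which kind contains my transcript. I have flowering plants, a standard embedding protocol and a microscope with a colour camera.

Look at your sections before you remove the paraffin. In snapdragon, water-soluble magenta and yellow pigments can stay visible at that stage and then vanish over the course of dewaxing and in situ processing. The evidence is modest even there, and retention in other species isn't established, so let your own slides tell you whether there is anything to record in petunia.

Photograph the fresh corolla for the overall pattern, then embed it and cut across the sectors. Examine the waxed slides and photograph any purple, noting exactly which section appears in each frame. Dewax and hybridize normally, return to those sections, and use the earlier images as a guide to where the pigmented tissue lay.

The reason to bother is that the corolla photograph shows a curved surface, while your signal will be in one thin slice. An image in paraffin contains the cells you will actually probe, and going straight to dewaxing could erase their colour before you have seen it.

If the sections show no purple, work from the fresh photographs. If they show any, photograph it before going further.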